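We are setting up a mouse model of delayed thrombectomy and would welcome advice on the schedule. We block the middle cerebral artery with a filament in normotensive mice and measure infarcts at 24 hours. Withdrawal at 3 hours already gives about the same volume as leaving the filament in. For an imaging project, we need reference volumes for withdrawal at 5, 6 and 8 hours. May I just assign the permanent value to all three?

Pilot each withdrawal time alongside a concurrent permanent group before assigning any value. Reaching the permanent volume at 3 hours marks the end of benefit from reflow, while harm may begin later and carry the lesion above it. In spontaneously hypertensive rats with a snare, the planning figure at 6 hours is about 1.5 times permanent, despite a plateau at 2 to 4 hours. Support for that is narrow and results elsewhere conflict, so measure whether and when your mice overshoot.

Verify reperfusion after withdrawal, standardize anesthesia and food access, and take a glucose reading beforehand. Collect every brain 24 hours after filament insertion, recording any earlier deaths.

For volume, total the differences between contralateral hemisphere area and surviving ipsilateral area, each multiplied by section thickness. Track edema separately with the contralateral to ipsilateral ratio.

Where a late group exceeds permanent, review swelling and shams before calling it a surgical fault. Where it matches, recheck the flow records. Use each time's own mean as its reference, for the 24-hour endpoint only.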